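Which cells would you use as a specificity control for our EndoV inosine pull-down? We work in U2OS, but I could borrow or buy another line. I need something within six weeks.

I'd borrow a validated human ADAR1/ADAR2 double knockout with its matched parent. ADAR2 alone can sustain substantial Alu editing, mainly in introns, making a specific pull-down look nonspecific. Confirm that p110, p150 and ADAR2 are absent. Frozen pellets or RNA would be quickest, and making your own U2OS clone would be tight in six weeks.

Otherwise, buy ADAR1-knockout HEK293T cells, which tolerate the loss well. Residual editing varies between lines and may be small, so sequence a few intronic Alu amplicons from input cDNA before calling any enrichment background.

Expect some signal from tRNA inosine in either line. Spiking in matched transcripts made with and without inosine gives you a cleaner measure of background. Keep the binding buffer calcium-based and magnesium-free so that EndoV binds without cutting.

If the line is delayed, or you need the control in U2OS, use ADAR1 and ADAR2 siRNAs together for 72 to 96 hours and confirm reduced editing at known sites, such as AZIN1 and FLNA.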